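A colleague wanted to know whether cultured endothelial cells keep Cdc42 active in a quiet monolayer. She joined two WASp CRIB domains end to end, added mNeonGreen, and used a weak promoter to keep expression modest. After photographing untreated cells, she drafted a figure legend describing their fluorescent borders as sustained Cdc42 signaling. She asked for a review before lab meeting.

The borders cannot yet support that legend. Back-to-back WASp CRIBs can put a sensor on the membrane without stimulation, despite weak expression. This is known only qualitatively, from one construct in HeLa cells, so she should test it here. She should make a CRIB–mNeonGreen–CRIB sandwich and a one-CRIB dimericTomato fusion, which lessen prelocalization while responding better than a single domain. After imaging both at rest beside a single-domain fusion and free fluorescent protein, she should reject strongly rimmed designs and confirm that activating Cdc42 moves the remainder to the membrane.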